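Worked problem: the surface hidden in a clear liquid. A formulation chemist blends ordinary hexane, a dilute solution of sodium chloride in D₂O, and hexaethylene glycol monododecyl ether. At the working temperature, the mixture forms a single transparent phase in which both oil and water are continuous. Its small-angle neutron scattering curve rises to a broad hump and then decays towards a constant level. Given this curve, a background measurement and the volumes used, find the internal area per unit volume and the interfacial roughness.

Such problems are normally solved with Porod's law, modified for a blurred boundary. The law can mislead when something besides that boundary scatters at high q. Microemulsions made with bulky hydrogenous sugar surfactants are a case in point: their hydrated heads are suspected of acting as a separate thin layer, so the fit returns too much area and too little roughness.

The ingredient list here shows an ethylene oxide chain as the only headgroup. The modified law is suitable for this class, and the solution proceeds normally.

First, remove the measured incoherent background. The tail is weak, so a small error in this constant has a large effect there.

Second, describe the hump with the Teubner–Strey function. This supplies the period d and correlation length ξ independently of the tail fit.

Third, write the tail as I = Kq⁻⁴exp(−q²t²). A graph of ln(q⁴I) against q² then has intercept ln K and slope −t², from which the roughness t follows. Replot the points as q⁴exp(q²t²)I against q, and verify that they lie along a horizontal line at height K.

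Fourth, find the area under q²I against q, extending the curve to zero and to high q with the fitted functions. This is the invariant Q. When comparing several liquids, handle the extensions and any diffuseness correction alike.

Fifth, divide the hexane volume by the total of hexane and brine to obtain φ, and evaluate S/V = πφ(1−φ)K/Q. With q in Å⁻¹, the answer is in Å⁻¹, and multiplying by 10⁴ converts it to square metres per cubic centimetre.

Finally, check the arithmetic against the domain size. In a bicontinuous liquid, (d/2)(S/V)/[φ(1−φ)] should come to roughly 6–7. For a series of concentrations at fixed φ, d should also vary inversely with S/V. The chemist can then quote S/V and t as the specific interface and roughness, alongside d and ξ.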